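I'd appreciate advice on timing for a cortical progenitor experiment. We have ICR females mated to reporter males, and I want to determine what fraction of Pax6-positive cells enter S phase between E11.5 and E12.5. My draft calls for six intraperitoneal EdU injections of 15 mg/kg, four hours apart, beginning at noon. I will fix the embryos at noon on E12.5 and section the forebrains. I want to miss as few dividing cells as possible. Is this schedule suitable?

Yes, keep your schedule. Frequent injections at this stage become a serious problem when pups must be delivered and reared, because stillbirth and abandonment can take nearly the entire cohort. You are fixing the embryos at E12.5, so neither loss can affect you. Choose the interval for coverage, as you have done. Widening it would add a chance of missing cells for a survival benefit you do not need.

1. Count noon on the plug day as E0.5. Weigh each dam on E11.5 and calculate her 15 mg/kg dose.
2. Inject at noon, 16:00, 20:00, midnight, 04:00 and 08:00, for a total of 90 mg/kg. Check the dam's condition at each visit.
3. Include dams given just one injection at 08:00 on E12.5, and an uninjected dam to establish staining background. Use several litters for each labeled condition.
4. Collect at noon as planned. Record resorptions and embryo size, confirm the developmental stage, and fix all samples identically.
5. Detect EdU by click chemistry, and stain for Pax6 and nuclei. Image matched cortical regions at several rostrocaudal levels.
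6. Divide the number of cells positive for both EdU and Pax6 by the total number positive for Pax6. Average within each litter, since littermates share one maternal exposure. The repeated series should label a clearly larger fraction than the single pulse.
7. Examine tissue health, because EdU toxicity can still matter before birth. Compare pyknotic nuclei or cleaved caspase-3 staining, along with ventricular zone thickness, against the controls.

Describe your result as the fraction of Pax6-positive cells that incorporated EdU during the window or inherited it from a cell that did. Division passes label on, so it is not a direct count of S-phase entries. If the tissue looks healthy, you can proceed with the full experiment without any trial of delivery or nursing.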